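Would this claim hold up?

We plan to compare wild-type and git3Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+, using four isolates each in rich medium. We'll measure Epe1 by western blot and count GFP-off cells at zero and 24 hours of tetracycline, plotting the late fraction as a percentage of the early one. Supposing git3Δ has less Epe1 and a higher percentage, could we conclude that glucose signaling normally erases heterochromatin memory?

Not from those two results. Your percentage sets every strain to 100 at the outset, in an experiment where the mutation acts upstream and may change the outset itself. Normalizing adjusts for how many individuals passed a threshold, but says nothing about whether they were in the same condition. It also becomes erratic when few passed.

In your case, the git3Δ cells inside the starting gate could be an unusually stable minority, or just the dim tail of a poorly silenced population. Either could give a percentage that misrepresents the strain, and you would credit the difference to inheritance. The blot wouldn't settle that.

Lowering Epe1 through git3Δ does not reproduce epe1Δ here. It increases spreading at the mating-type boundary, but tetO-gfp+ silencing is already defective before tetracycline, as it is in low glucose. The cause is unknown and the evidence is limited, so look at the raw starting histograms for all four isolates. Compare them with silenced wild-type and unsilenced controls, with the gate fixed at the 99th percentile of GFP-negative cells. Use your percentage only if the baselines match, and then compare by doublings too. If they are shifted, conclude that git3Δ impairs initial silencing, and make no claim for or against memory.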